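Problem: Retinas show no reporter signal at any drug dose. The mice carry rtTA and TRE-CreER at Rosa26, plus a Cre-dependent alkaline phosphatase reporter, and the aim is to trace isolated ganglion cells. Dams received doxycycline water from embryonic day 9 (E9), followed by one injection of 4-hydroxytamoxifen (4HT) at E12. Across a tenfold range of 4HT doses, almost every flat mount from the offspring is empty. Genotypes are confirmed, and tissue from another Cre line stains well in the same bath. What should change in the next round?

Likely cause: Doxycycline began too late. A Tet-responsive promoter left idle in the early embryo can lose its ability to turn on, probably through epigenetic silencing. With this driver, starts after about E5 give few or no labeled cells. Raising 4HT is ineffective because it can only activate CreER that the cell has made.

Remedy:

1. Check plugs daily and begin doxycycline at about E3, within E2–E4. This is the change that matters most. Do not wait for visible pregnancy. Do not dose the experimental dams from conception either, since that permits some recombination without 4HT.
2. Try 1 mg/mL in drinking water until a day after the injection. This is a starting point rather than an established optimum.
3. Inject 4HT once, intraperitoneally, at E10–E12. Repeat the dose series with the doxycycline schedule held constant, because the earlier blanks say little about the right dose.
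4. Include litters given doxycycline alone to reveal background. As a positive control, give other litters doxycycline from conception plus 4HT.
5. Classify retinas as blank, sparse (1–50 cells), or denser, and keep the regimen that provides the most traceable ones.
6. Collect at least N/p retinas over several litters, where N is the number required and p is the usable fraction in the pilot. Expect about a third to be empty even when things work.

If trouble persists: Verify the actual start date before increasing 4HT, bearing in mind that an early start does not guarantee labeling. If doxycycline alone labels cells, reduce its concentration or move the start toward E4. Patches may reflect early clones that stayed inducible, so do not count each as one recombination event.

The window is approximate, and silencing is an inference. Compare early and late starts if you change locus or tissue, and titrate again for each reporter.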